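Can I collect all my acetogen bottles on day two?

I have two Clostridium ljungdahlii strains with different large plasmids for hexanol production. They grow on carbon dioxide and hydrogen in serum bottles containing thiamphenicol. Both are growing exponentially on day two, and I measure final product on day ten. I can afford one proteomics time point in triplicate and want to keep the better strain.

Put that time point at the beginning of stationary phase. On day two the strains may have nearly identical enzyme levels, yet one may sustain them while the other loses expression. Thiamphenicol selects for resistance, which does not guarantee continued production of your pathway enzymes.

Use a few pilot bottles to track optical density, pH and hexanol. Harvest each strain when its own curve flattens and before it turns downward. Don't borrow a target density from a fermenter protocol, because bottles plateau at different densities. Replenish the gas so that starvation does not create the plateau, and use the same antibiotic and pH regime throughout.

Have the enzymes quantified with peptide standards relative to soluble protein. Look at each operon's sum, since a healthy overall total can mask one weak operon. If expression is low, test for a lost or partly deleted plasmid. One harvest cannot show whether it was ever high.

Applying this to two plasmids in bottles is an extrapolation from slim evidence. Check against your day-ten titers, and keep the higher producer if the proteomics disagrees.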